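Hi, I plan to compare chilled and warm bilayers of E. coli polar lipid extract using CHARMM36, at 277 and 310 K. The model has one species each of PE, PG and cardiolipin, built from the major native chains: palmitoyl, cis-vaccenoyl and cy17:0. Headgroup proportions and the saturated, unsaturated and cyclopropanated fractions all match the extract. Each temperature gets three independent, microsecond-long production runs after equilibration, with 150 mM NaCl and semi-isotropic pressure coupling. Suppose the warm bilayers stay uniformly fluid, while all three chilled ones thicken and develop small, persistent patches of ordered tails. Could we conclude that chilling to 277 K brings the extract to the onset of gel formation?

Thickening and ordered patches would tell you that the particular molecules in your box pack more tightly at 277 K. Thickening alone is expected of any fluid bilayer on cooling, so the inference rests on the patches. Their persistence in three independent runs argues against a chance fluctuation or one bad starting configuration, and the fluid 310 K controls exclude a setup that orders regardless of temperature. Your salt and pressure coupling are conventional. Limited sampling is also a weak objection, since slow nucleation tends to hide gel formation.

The harder question is whether a three-species bilayer would form those patches even if the extract stayed fluid. Freezing depends on which chains are paired on each molecule, at which positions and under which headgroup, and matching the overall fractions doesn't preserve those combinations. The extract spreads its chains over dozens of species, including low-melting ones with two unsaturated or cyclopropanated chains. In your model, all the PE, roughly three quarters of the molecules, is a single species. Identical molecules can pack together more readily, so the patches could mainly reflect the melting point of the PE you chose, although some labs find excess order in simplified mixtures and others don't. The error could also run the other way, since minor disaturated species in the extract may order first. Either way, the onset is especially sensitive to the diversity you have removed.

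In addition, force-field transition temperatures can be off by several degrees or more, which matters when the claim is that you are just at a boundary. All three replicates share both biases, so their agreement cannot address either. Real E. coli lipids do order on cooling, over a broad range that depends on growth conditions, which makes your reading plausible without placing the onset at 277 K.

So no, there is a substantial risk that this onset belongs to the simplified model. I would report incipient ordering in a three-component CHARMM36 bilayer, and extend the claim to the extract only if calorimetry on that extract in matching salt shows ordering beginning near 277 K.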